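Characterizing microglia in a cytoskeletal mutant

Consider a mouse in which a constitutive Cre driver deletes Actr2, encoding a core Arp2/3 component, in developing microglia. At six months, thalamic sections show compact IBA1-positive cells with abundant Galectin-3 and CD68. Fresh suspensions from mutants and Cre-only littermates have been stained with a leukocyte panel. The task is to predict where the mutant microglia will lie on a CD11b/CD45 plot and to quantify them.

Predict two populations within the CD45-low band, one CD11b-high and one distinctly CD11b-low. The familiar inflammatory rise in both markers can fail here because activation and loss of identity markers occur together. Selecting on bright CD11b may therefore exclude many microglia.

After removing dead cells, doublets and other leukocyte lineages from the CD45-positive events, survey CD11b without a threshold, judging background by a fluorescence-minus-one control. Gate each population present and report low/(low + high) for every mouse. This prediction derives from one knockout model, so verify both markers' intensities against the littermates.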